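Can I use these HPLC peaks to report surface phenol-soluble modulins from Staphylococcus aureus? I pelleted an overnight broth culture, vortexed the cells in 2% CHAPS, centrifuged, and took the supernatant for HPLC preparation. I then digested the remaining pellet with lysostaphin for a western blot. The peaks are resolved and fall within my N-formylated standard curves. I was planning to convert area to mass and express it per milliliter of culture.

Yes, go ahead with your calculation. Recovery suffers when cells are lysed before CHAPS extraction, possibly because liberated proteins or lipids adsorb the peptides, and that is why a cleared lysate cannot stand for the total. You added lysostaphin only after removing the HPLC sample, so your extract came from intact cells and the digestion could not affect it. Read each mass from its standard curve, then divide by culture volume × fraction carried forward × fraction injected. Report the answer as extractable surface peptide per milliliter of culture.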